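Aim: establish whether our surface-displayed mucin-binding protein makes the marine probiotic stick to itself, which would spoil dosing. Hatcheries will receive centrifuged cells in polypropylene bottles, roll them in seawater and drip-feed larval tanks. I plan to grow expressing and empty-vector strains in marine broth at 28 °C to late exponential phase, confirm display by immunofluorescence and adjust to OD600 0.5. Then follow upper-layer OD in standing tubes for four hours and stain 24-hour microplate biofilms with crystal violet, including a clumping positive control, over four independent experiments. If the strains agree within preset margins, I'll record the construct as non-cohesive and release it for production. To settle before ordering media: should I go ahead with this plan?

Let's start with what a settling tube needs in order to work. It suits cells that meet unaided in dilute suspension and form flocs big enough to sink within hours. Our cells will instead be pressed together in a pellet and then asked to separate under gentle rolling. A protein could produce few flocs at OD600 0.5 yet hold packed cells together through many weak bonds, so the two strains could settle identically while only one leaves lumps in the bottle.

Would the other measurements catch that? Crystal violet reports growth, matrix and attachment to the plate, which says little about whether a pellet disperses. The positive control shows that we can detect spontaneous clumping, and immunofluorescence shows that the protein is present. Neither tests cohesion after packing. If we spin and vortex the cells to adjust the OD, we may even break up the lumps we care about.

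Salinity worries me less, because marine broth already has roughly the major ions of seawater. Larval mucus could bridge cells, but they meet it after the dose has been delivered. Sticking to polypropylene is a separate property from sticking to each other, although measuring what leaves the bottle would reveal either loss.

I would order the media and keep these assays, with one addition on which release depends: a rehearsal of delivery for both strains. We pellet at production force and density, hold in the real bottles for the shipping time and temperature, roll in seawater as a hatchery would, and run the drip. We then compare leftover pellet, clump sizes under the microscope and cells delivered early and late, against preset margins. I can't predict whether this protein will cause trouble, but I am fairly confident that the present plan could pass a construct that doses unevenly.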